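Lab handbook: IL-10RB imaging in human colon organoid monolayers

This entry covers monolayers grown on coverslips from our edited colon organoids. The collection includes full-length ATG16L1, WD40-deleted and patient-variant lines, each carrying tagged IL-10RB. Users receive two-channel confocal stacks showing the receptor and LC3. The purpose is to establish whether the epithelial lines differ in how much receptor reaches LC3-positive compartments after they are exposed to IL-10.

1. Plate the full-length and deletion lines in every run, because they define the assay's range. Consider stable, matched LC3B expression, since performance with endogenous LC3 is uncertain.

2. Add bafilomycin A1 at 75–100 nM in complete medium one to two hours before the cytokine. This step matters most. Without it, very little IL-10RB is caught with LC3, probably because contact is fleeting, and healthy and defective lines look alike. Do not omit it on the grounds that WD40-dependent processes are blocked by bafilomycin. That holds for V-ATPase-driven events such as ionophore-induced lipidation, whereas here the drug uncovers the WD40 dependence.

3. If labelling surface receptor, do it afterwards on ice, with bafilomycin in the solution. Cold holds back uptake while the drug maintains the block.

4. Switch to warm medium with bafilomycin and about 50 ng/ml IL-10. Begin with a 30-minute endpoint, as vesicles typically form within 5–15 minutes.

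5. Fix for five minutes in 100% methanol at −20°C, which suits LC3 antibody staining.

6. Divide each cell's LC3-positive receptor vesicles by its total receptor vesicles. List the totals as well, because cells lacking WD40 form fewer early vesicles even when treated.

7. Examine a coverslip given drug without cytokine, and rescore the stacks with one channel offset. Accumulated autophagosomes can overlap the receptor by accident.

8. Before using patient-variant lines, vary the exposure on the two controls and keep the briefest that gives a clear gap. The method rests on limited work in engineered cells, so these times need checking in organoids.

9. Report (variant − deletion)/(full-length − deletion). If the controls coincide, give no ranking, because the denominator is then mostly noise.

10. Describe the result as overlap with LC3-positive compartments. The images cannot show that LC3 was lipidated on the receptor's own membrane.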